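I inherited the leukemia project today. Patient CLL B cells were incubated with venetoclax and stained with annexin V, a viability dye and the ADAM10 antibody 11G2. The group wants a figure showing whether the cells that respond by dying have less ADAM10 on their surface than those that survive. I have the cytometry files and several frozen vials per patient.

I can't get abundance from 11G2 alone. It barely stains apoptotic T cells despite increased ADAM10-dependent shedding, probably because exposed phosphatidylserine holds its epitope against the membrane. Whether B cells behave likewise needs checking. I'll repeat the treatment, sort intact cells by annexin V, surface-biotinylate equal numbers on ice and immunoblot the denatured streptavidin pulldowns for mature ADAM10. If 11G2 falls much further than the band, that favors masking. If they fall together, that favors loss. Meanwhile, my figure will say "11G2 epitope accessibility; abundance undetermined."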